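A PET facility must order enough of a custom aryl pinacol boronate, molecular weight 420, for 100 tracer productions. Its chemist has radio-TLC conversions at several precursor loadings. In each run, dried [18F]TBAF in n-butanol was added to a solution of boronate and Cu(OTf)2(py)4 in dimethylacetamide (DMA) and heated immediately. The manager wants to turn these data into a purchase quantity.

Multiplying the lowest passing loading by 100 could buy far too much precursor, because that loading depends on the order of addition.

Conversion is product counts divided by total counts on the TLC lane. Making product requires both fluoride and the aryl group to reach copper. If a copper–fluoride complex forms first and eases transmetalation, giving it time to form should reduce the boronate needed. These runs allowed no such time. The mechanism is unproven, but stirring copper with fluoride beforehand can roughly double conversion at low loading, so the curve must be measured again.

1. Dissolve 7 µmol of boronate (2.94 mg) in 300 µL DMA. Separately dissolve equimolar copper complex, about 4.9 mg, in 100 µL DMA.
2. Dry the fluoride with 0.75 µmol tetrabutylammonium bicarbonate and take it up in 200 µL n-butanol.
3. **Add only the copper, and stir for 5 minutes at room temperature.**
4. Add the boronate, stir at 110 °C for 10–15 minutes, cool, and quench with 1 mL water.
5. Measure conversion, confirm identity by HPLC co-injection, and check separation from an authentic standard of the protodeboronated arene.
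6. Run replicates with and without the pre-stir, since the evidence comes from one substrate and the five minutes is not optimized.
7. Keeping the pre-stir and the 1:2 ratio of n-butanol to DMA, lower boronate and copper together. Call the smallest loading that reliably meets your target n, in µmol.
8. Because fluorine-18 decays during heating, choose the time t, in minutes, that maximizes conversion × 2^(−t/109.7).

Each production consumes n × 420 / 1000 mg, so the order is 42n mg, plus an allowance for development and handling losses. Every unnecessary micromole read from the old curve would add 42 mg to it.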